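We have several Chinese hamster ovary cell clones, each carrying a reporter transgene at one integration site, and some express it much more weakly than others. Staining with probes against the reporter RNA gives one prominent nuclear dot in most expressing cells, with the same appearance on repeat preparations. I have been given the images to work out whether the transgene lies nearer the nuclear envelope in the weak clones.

One insertion and one dot make a tempting match, yet RNA piling up elsewhere could look just as reproducible. These images locate only the transcript. To learn whether this reporter's RNA stays at its source, I'll repeat the RNA stain with tyramide, denature, and detect the transgene DNA in another colour. For each clone I'll measure the 3D separation of the two centres, counting about three z-steps or less as adjacent. If many dots lie further out, I'll drop the RNA as a marker. Either way, the envelope distances will come from the DNA signal.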